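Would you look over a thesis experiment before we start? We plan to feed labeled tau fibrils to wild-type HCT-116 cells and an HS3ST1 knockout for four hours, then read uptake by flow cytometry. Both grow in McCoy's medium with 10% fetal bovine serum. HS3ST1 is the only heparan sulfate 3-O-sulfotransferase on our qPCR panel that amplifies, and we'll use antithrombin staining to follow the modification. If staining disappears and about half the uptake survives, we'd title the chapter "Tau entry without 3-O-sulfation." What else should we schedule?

Schedule a direct measurement of the sugar before adopting that title. In HCT-116, losing HS3ST1 takes antithrombin staining to background but leaves most of the 3-O-sulfated heparan sulfate seen by mass spectrometry. Antithrombin probably recognizes only some structures. The remainder's origin, and whether it helps tau enter, are unresolved.

Take wild-type cells, knockout cells and a medium-only blank through these steps.

1. Digest roughly four million cells per sample with pronase E, at 10 mg per g protein, for 24 hours at 55 °C. Heat to 100 °C for 10 minutes and centrifuge.
2. Spike the supernatant with a recovery standard, purify it by DEAE anion exchange and desalt.
3. Add carbon-13-labeled standards for several 3-O-sulfated structures. Digest for 5 hours at 37 °C in 100 μL containing 1.25 μL heparinase I and 2.5 μL heparinase II, each at 1.2 U/ml.
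4. Add carbon-13-labeled disaccharide standards and label with 2-aminoacridone.
5. Quantify disaccharides and 3-O-sulfated tetrasaccharides against their standards by liquid chromatography-tandem mass spectrometry.

Read the blank first. If it is positive, track down the source and repeat, trying washed or serum-free cells first. If it is clean and structures persist in the knockout, claim loss only of those that dropped. If they occur only in wild type and recovery is good, report depletion of the measured panel, since the assay covers nothing beyond your standards.

Also transfect the knockout with active HS3ST1, inactive HS3ST1 or a mock preparation. In HCT-116, the deletion roughly halves tau fibril uptake and only the active enzyme restores it. Confirming this in your clone shows that the enzyme's products contribute, regardless of leftover sulfate.

Keep the stain as evidence that antithrombin-binding surface sites are gone. For now, and if you cannot get instrument time, title the chapter "Tau entry without HS3ST1's products."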